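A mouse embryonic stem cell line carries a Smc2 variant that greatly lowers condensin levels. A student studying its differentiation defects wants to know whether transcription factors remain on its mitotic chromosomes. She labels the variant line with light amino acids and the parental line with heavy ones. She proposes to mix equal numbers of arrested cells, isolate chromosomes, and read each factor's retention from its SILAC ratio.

Question 1. Why might her ratios misrepresent retention, even after histone normalization?

Equal cell numbers give equal chromosome amounts only when recovery is equal. Condensin-poor chromosomes appear to be fragile, and something like half may be lost selectively from a common preparation. Every protein they carry would then seem poorly retained. Doubling all ratios to restore the histones may not help, since contaminants that never decreased would be doubled too.

Question 2. How should she prepare and analyze the samples?

She should isolate the two sets of chromosomes separately and match their DNA before mixing. First, she needs arrests giving about 80% mitotic cells, to limit contamination by nuclei. Starting with extra variant cells, she makes about three preparations per line under identical conditions and pools each line's material. Before adding SDS buffer, she measures DNA with PicoGreen at dilutions within the linear range.

She then takes volume m/c from each pool, where c is its concentration and m is a mass both can provide. For example, 10 micrograms requires 500 microliters at 20 micrograms per milliliter, or 250 microliters at 40. She combines these portions and processes them together. After confirming that all core histone ratios lie near one, she calculates log2(R_protein/R_H4), with R equal to light/heavy.

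Question 3. What would make her conclusions credible?

Condensin subunits should decline selectively, and modest changes should reappear in independent pools, because each isolation now contributes its own error. Support for fragility is indirect and comes from one chicken line, so she should compare her own DNA yields per mitotic cell and micrococcal nuclease ladders. Reduced yield with unaltered nucleosome spacing suggests a recovery problem. Histones that stay unequal after matching call for another DNA measurement and consideration of true histone loss before H4 serves as the reference. She should also image key factors in intact cells, since destroyed chromosomes never reach the spectrometer.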